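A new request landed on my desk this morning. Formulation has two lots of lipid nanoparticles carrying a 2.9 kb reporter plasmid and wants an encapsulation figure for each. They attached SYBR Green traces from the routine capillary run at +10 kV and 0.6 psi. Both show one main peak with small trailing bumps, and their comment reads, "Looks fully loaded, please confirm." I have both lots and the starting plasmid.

I can't confirm anything from these traces. That run resolves free mRNA, but free plasmid hides beneath the stained particles. I have to rerun with electroosmotic flow suppressed and the polarity flipped.

I'll give our 50 µm, 40 cm capillary a one-minute dynamic neutral coating rinse in place of NaOH, then fill it with 25 mM Tris (pH 8.0) and 1:10,000 SYBR Green. Samples receive 10% by volume of 1:100 dye and go in at 1 psi for 10 seconds. At −10 kV with 0.6 psi pushing forward, unencapsulated DNA should show at roughly 2–3 minutes, comfortably before the particles.

Since this approach is only lightly validated, I'll check spike recovery and proportionality. I'll also open an aliquot with propanol before staining (10–50%, ten minutes, room temperature), using enough that the early peak stops growing.

Area shares would mislead me because enclosed DNA fluoresces less. I'll use matrix-matched standards for dilution-corrected free and total concentrations, then report encapsulation as 100 × (1 − free/total).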